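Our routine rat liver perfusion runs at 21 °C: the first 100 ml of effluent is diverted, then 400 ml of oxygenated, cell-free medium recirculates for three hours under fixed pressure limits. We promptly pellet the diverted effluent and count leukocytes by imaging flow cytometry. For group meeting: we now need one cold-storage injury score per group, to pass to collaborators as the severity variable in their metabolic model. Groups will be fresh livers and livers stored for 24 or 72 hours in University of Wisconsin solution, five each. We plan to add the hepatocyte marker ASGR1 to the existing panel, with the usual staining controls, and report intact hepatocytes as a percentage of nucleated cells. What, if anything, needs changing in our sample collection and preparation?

To be counted, an injured hepatocyte has to detach, cross the sinusoidal lining, leave in the fraction you collect and survive preparation. Prompt pelleting limits deterioration, a spin that recovers leukocytes will also recover the larger hepatocytes, and your staining controls address identification.

The timing is less secure. The first 100 ml suits leukocytes because many are already loose in the vessels. Hepatocytes are anchored behind the endothelium, and much of cold-storage injury develops on rewarming and reoxygenation. Some may wash out immediately, but any shed over the next three hours enter the recirculating medium, which you don't count. The early share need not be the same after 0, 24 and 72 hours, so you need both fractions.

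A hepatocyte can also rupture in the liver, circuit or centrifuge, leaving its contents in the discarded supernatant. I would expect that loss to be greatest at 72 hours, so the worst livers could yield fewer intact cells than the 24-hour group. Released alanine aminotransferase (ALT) would reveal this.

Finally, the survivors are divided by all nucleated cells, whose release can also change with storage and flushing. The same 10,000 hepatocytes read as 1% of a million cells or 2% of half a million, which your collaborators' model would take as doubled severity.

I would therefore keep the first 100 ml and also collect the well-mixed recirculated medium at three hours, pelleting each promptly and gently. Record volumes and the proportion analysed, and use total intact hepatocytes recovered per gram of liver, averaged by group, as the score, with percentages as description only. As the one precaution, measure ALT in both supernatants. If it rises with storage while cell recovery plateaus or falls, the count should not go into the model as severity.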